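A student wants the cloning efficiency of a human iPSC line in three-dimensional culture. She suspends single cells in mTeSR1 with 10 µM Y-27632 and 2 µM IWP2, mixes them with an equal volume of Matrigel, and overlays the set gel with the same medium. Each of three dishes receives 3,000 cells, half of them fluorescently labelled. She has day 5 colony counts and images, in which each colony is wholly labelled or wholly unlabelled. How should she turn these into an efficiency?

A hasty answer would dismiss these counts as too low for want of albumin and send her off to repeat the work. That concern belongs to sparse single cells embedded in albumin-free Essential 8. There, cells die despite Y-27632, and including 1% serum albumin can bring survival close to that with 10% CloneR. Her medium is mTeSR1, which already contains albumin, so the ordinary calculation applies.

1. Start with the N cells placed in a dish. Here N is 3,000.

2. Let s be the probability that a cell survives seeding, and g the probability that a survivor grows into a countable colony by day 5. Each cell then founds a colony with probability p = s × g.

3. Establish that one colony represents one founder. If aggregation were common, some colonies would contain both labelled and unlabelled cells. Her uniform colonies support a single-cell origin.

4. Add up the contributions of all the cells. The expected colony count is N × p, so an observed count C estimates p as C / N.

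5. Convert this to a percentage. Cloning efficiency is 100 × C / N, which for her dishes is C / 30.

6. Calculate that value for each dish, then report the mean and standard deviation, stating the medium, gel fraction and counting day.

The counts cannot separate s from g, and they do not need to, because cloning efficiency includes both. She can report the result as it stands, with no correction or change of recipe.

If she later moves to Essential 8, s may fall. Evidence for the albumin benefit is limited and varies among laboratories, so at that point she should test Y-27632, albumin, their combination and CloneR in triplicate with her own line.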